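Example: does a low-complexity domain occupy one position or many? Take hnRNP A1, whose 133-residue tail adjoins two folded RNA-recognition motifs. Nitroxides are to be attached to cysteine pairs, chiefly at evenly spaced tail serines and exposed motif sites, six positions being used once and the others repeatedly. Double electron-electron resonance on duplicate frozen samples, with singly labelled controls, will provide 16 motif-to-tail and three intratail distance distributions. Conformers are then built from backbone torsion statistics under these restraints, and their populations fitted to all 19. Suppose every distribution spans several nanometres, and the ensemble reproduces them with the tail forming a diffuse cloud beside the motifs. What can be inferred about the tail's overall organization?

I first ask what a tail fixed in one position would give. Its distances to the motifs should be fairly narrow, broadened by perhaps a nanometre through label flexibility. Widths of several nanometres in all 19 distributions are well beyond that, and the three intratail pairs suggest that the tail also changes shape internally.

Could the breadth be artificial? This domain can self-associate, adding intermolecular distances, but enough association to broaden every distribution should appear in the singly labelled controls. A label could also disrupt a local contact, which is harder to spot at the six positions used once. Yet each construct carries only two labels, so many different substitutions would each have to release an otherwise fixed tail. I find that unlikely.

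I also wonder whether building conformers from torsion statistics guarantees a cloud. It does favour disorder, and 19 distributions cannot specify a unique ensemble. However, the breadth is present in the measurements before any conformers are built, so this limits the detail I can trust while leaving the main finding intact.

I would infer that, in these frozen samples, the tail occupies many positions and conformations, with no single dominant docked arrangement. The diffuse cloud beside the motifs is a reasonable coarse description of where it lies. Calling that location an attraction to the motifs would require comparison with an unrestrained tethered chain, and the data leave room for transient contacts or minor bound states without revealing how quickly they exchange.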